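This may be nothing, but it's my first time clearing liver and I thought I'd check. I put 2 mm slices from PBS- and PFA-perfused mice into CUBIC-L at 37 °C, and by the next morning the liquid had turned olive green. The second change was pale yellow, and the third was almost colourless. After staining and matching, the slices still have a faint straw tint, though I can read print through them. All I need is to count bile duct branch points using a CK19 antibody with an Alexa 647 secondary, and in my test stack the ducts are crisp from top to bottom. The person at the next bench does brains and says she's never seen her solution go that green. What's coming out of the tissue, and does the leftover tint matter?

The green is normal for liver, and the leftover tint won't matter for your counts. You're washing out haem and bile pigments, probably including green biliverdin and yellow bilirubin. The amino alcohol in CUBIC-L is there partly to extract pigment, and even well-perfused liver holds far more than brain, which is why your neighbour hasn't seen this. Fading from green to nearly colourless means the extraction is essentially finished.

The straw colour is a little residual pigment, possibly with some lipofuscin. It mainly absorbs violet and blue light, so it has very little effect on Alexa 647. Crisp ducts through the full depth are the test that counts, and longer clearing would only risk softening the tissue and weakening the CK19 staining.

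Process the remaining slices the same way, using a nearly colourless change as your endpoint and giving any bloodier ones an extra change. If you add a second marker later, choose a dye around 568 nm over one at 488 nm, where liver autofluorescence is stronger. Since CUBIC can change tissue size, keep clearing and matching times consistent if you're reporting branch points per volume.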